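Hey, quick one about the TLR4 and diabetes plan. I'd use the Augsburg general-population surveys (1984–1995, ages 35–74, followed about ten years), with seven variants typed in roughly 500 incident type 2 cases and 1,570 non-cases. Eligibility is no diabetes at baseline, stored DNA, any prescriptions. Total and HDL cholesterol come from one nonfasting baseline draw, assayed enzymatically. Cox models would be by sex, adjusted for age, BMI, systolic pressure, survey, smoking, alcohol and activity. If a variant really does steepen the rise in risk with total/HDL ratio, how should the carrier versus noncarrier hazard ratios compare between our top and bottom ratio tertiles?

If this ended in a wrong answer despite clean genotyping and lipid assays, I'd trace it back to what the baseline ratio represents. Eligibility allows any prescriptions, so someone on lipid-lowering treatment could land in a lower tertile while keeping the diabetes risk of their untreated profile. No assay control would reveal that.

To erase or reverse the pattern, though, treatment would have to move a substantial share of people between tertiles, or be strongly tied to genotype. These are general-population samples from 1984–1995. Statins only arrived in the late 1980s and became widespread after these surveys, and fibrate use was limited. My rough estimate is a few percent treated at baseline, only some of whom would change tertile. Prescriptions started later can't alter the baseline measurement. I'd expect slight blurring at most.

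I also wonder about the nonfasting draw, but meals mainly move triglycerides. Total and HDL cholesterol change little compared with the gap between the outer tertiles, so very few people could be misplaced that far.

So I'd expect the carrier versus noncarrier hazard ratio to be larger in your top tertile than in your bottom one, with the middle probably in between, in whichever sex has the effect. The top hazard ratio divided by the bottom one should exceed 1, matching a positive genotype-by-ratio coefficient. The bottom value needn't be 1, and it will fall below 1 if the carrier and noncarrier risk curves cross near the middle of the range.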